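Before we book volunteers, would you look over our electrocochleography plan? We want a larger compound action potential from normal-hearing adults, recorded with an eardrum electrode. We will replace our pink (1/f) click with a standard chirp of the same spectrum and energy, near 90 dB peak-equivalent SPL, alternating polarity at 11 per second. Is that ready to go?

I'd pause over the assumption that changing when inputs arrive leaves the size of each contribution alone. If a unit is driven both by its preferred input and by overflow from others, its response may depend on their coinciding. Spacing them out can weaken it, even while the units become better aligned with each other.

Your potential comes from the same nerve activity as brainstem wave I, and leans on the cochlear base. The overflow is low-frequency sound, which your spectrum emphasises. You could run the whole cohort and gain nothing.

In scalp recordings at this level, chirps shrink basal contributions, probably by pulling on- and off-frequency excitation apart in time. Pink spectra enlarge the loss, to perhaps a third in the highest band, with no extra percentage gain apically. They give less benefit than white even for wave V, and little or none for wave I. I suspect the same at the eardrum, but that needs checking.

Pilot white and pink click–chirp pairs, each matched in spectrum and energy. Repeat them in matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz, subtract successive responses, and compare aligned bands. If I'm right, the white pair should show less basal loss and more overall gain.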